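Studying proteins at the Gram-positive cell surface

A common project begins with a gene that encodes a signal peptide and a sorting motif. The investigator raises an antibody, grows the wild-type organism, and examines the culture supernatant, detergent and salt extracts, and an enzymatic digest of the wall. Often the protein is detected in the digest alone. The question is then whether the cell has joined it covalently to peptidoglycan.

Answering yes at this stage confuses resistance to extraction with a chemical bond. Each wash disrupts only certain interactions, whereas wall digestion liberates linked, tightly bound and entrapped proteins alike. The whole pattern can therefore occur in a cell that has no sortase. Evidence on its frequency is sparse, so each protein needs its own test.

The essential step is to examine, alongside the wild type, a strain in which sortase cannot attach the protein. Either mutate the sorting motif or delete all sortase genes, since a pilus sortase may remain active when the housekeeping enzyme is gone. Include a deletion of the target gene to verify the antibody.

Harvest each culture and retain its supernatant. Incubate separate cell samples in plain buffer, in 0.5% SDS at 25 °C for 90 minutes, in 1 M LiCl at 42 °C for one hour, and with mutanolysin in 0.5 M sucrose containing protease inhibitors. Detergent and salt extract different proteins, so neither replaces the other. Intact protoplasts argue against lysis but reveal nothing about attachment.

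Multiply optical density by culture volume to obtain cell equivalents, and load the same amount in each lane. Probe for a known non-covalently bound protein to show that the washes worked.

Next, read every fraction across the strains. Displacement into the mutant's supernatant or washes supports sortase-dependent or motif-dependent anchoring, and it need not be complete. Identical patterns are inconclusive. They call for testing whether purified walls retain the protein after boiling in SDS, or for mass spectrometric identification of the peptide joined to peptidoglycan. Only chemical analysis demonstrates that junction directly.

Without these additions, report a tight wall association that is compatible with either sortase anchoring or strong non-covalent binding. Successful extraction is easier to interpret, as protein removed from intact cells by a mild wash can reasonably be considered not covalently bound to the wall.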